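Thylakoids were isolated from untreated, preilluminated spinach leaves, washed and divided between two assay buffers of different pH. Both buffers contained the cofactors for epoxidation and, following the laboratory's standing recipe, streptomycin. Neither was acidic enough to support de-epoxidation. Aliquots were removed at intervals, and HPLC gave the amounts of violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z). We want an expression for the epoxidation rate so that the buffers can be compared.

Epoxidation converts Z to A and then A to V. Each Z has two sites left to epoxidize, each A has one, and V has none. The number of open sites is thus 2Z + A, out of a total of 2(V + A + Z). Their ratio, as a percentage, is the de-epoxidation state:

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

With a constant pigment pool and no reverse reaction, each epoxidation lowers DEPS by the same amount. The rate is therefore proportional to the downward slope.

Does streptomycin require an extra term? In intact leaves it can slow epoxidation even when Fv/Fm matches controls, possibly because photosystem II repair is blocked. Leaf rates would then need comparison with pigment data from water controls. Here, however, the drug first met the membranes after isolation, and it does not appear to inhibit the epoxidase in isolated thylakoids. No correction is needed.

Fit the initial linear decline of DEPS in each buffer, and compare the slopes across independent preparations.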